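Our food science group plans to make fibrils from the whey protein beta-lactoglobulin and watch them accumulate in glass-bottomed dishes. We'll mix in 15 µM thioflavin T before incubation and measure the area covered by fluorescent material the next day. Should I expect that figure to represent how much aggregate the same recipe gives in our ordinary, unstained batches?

It may, but it could also come out low. With dilute, insect-derived full-length p53, including 10 or 20 µM ThT reduces the aggregation detected, while 1 µM shows aggregates without significantly affecting formation. Those aggregates are mostly amorphous, so neither dose predicts what your fibrils will do. Dishes that all contain 15 µM cannot settle the matter, however well they agree.

Prepare dishes with 0, 1, 5 and 15 µM ThT, keeping the solvent equal, and incubate them together. Photograph the dyed ones the next day. Then wash the attached material identically, restain every dish at the same low concentration, starting with 1 µM, and photograph them promptly. Fibrils grown without dye must be plainly visible. If they aren't, raise the restaining dose equally for all dishes.

Coverage below that reference points to inhibited assembly. A high-dose dish that initially looked weaker than the 1 µM dish, but now equals the reference, points to obscured detection. Run your project at the lowest dose that was easy to read before washing and matches the reference afterward.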